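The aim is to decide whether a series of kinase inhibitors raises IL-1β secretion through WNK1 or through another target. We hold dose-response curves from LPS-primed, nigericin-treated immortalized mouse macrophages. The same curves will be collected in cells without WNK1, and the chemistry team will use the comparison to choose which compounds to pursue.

Target assignment requires cells that lack WNK1 yet still secrete IL-1β, so we will use inducible deletion without cloning. Conventional CRISPR cloning is unlikely to supply them, because WNK1 restrains NLRP3 and nulls seem to be lost during expansion, probably through pyroptosis. A surviving heterozygote would still respond to a WNK1 inhibitor and could make it look off-target. Parents lacking NLRP3, ASC or caspase-1 permit cloning but abolish our readout.

1. Immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2, and expand all the cells needed before deletion.
2. Apply 4-hydroxytamoxifen for 48 hours, choosing the dose by WNK1 immunoblot.
3. Collect the curves promptly, alongside identically treated Cre-negative cells, and record LDH release.
4. Express each response relative to vehicle within its genotype, using a submaximal stimulus. Enhancement that disappears after deletion supports action through WNK1, whereas enhancement that persists suggests another target.

Because the loss of nulls is only thinly documented, we will blot each batch on assay day and follow one culture for returning WNK1.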